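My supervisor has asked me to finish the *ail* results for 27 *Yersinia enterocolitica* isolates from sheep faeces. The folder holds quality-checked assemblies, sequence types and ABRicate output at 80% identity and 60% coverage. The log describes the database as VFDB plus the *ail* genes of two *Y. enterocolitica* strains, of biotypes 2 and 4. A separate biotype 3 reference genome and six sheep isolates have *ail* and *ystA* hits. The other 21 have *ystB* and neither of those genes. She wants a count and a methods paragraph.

The count depends on whether a missing hit means a missing gene, so I should think about what was searched for. With VFDB alone, these thresholds can fail to find *ail* in any *Y. enterocolitica* carrier. The output still looks convincing, because other virulence genes appear and a *Y. pseudotuberculosis* control can pass. The probable reason is that the stored gene belongs to a different species. Had that been our setup, I would need to test a carrier of our own species and confirm the calls through annotation.

The log settles this point. Two *Y. enterocolitica* versions of *ail* were in the database, so the sheep isolates were compared with their own species' gene. The biotype 3 genome was also found under the same settings. I can read the output in the ordinary way, with no need to reannotate or change the cutoffs.

1. I will combine the output files with `abricate --summary` and make sure all 27 isolates are listed.
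2. I will count each isolate once, whichever *ail* entry it matched, and leave the reference genome out of the denominator. That gives six of 27, or about 22%.
3. I will put sequence type, *ystA*, *ystB* and any virulence plasmid genes beside each call. A carrier without plasmid genes would not surprise me, since the plasmid can be lost in culture.
4. I will copy the software version, VFDB date and accessions of the two added genes from the project records.
5. I will describe the other 21 as having no detectable *ail*, without treating that alone as proof of biotype or safety.

My paragraph will read: "Assemblies were screened with ABRicate at 80% identity and 60% coverage against VFDB supplemented with two *Y. enterocolitica ail* references. The gene was detected in a biotype 3 control and in six of 27 sheep isolates." Once the versions and accessions are added, I can send it to her.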